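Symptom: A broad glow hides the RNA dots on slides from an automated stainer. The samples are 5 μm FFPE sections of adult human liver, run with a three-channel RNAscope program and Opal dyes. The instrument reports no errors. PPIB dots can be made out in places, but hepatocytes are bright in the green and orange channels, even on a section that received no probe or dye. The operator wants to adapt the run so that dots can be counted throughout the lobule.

Remedy: The glow is autofluorescence. Split the program after AMP3, and photobleach the slides off the instrument before the first HRP reagent is dispensed.

1. Run the usual pretreatment, keeping retrieval, protease and the kit's peroxide block in their normal positions.
2. Continue through probe hybridization, AMP1, AMP2, AMP3 and their washes.
3. Unload the slides and rinse briefly in PBS. Keep them wet.
4. Lay them flat in a clear dish of freshly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Set it on a white lightbox for 30 minutes.
5. Rinse thoroughly in sterile deionized water, then wash buffer, because carryover could impair HRP.
6. Reload, and run HRP reagent, fluorophore and HRP blocker for each channel in turn.
7. Finish with any antibody stain, the counterstain and mounting.

Bleaching before loading would avoid the interruption, but it impairs staining, probably because alkali degrades the RNA before probes bind. Expect that shortcut to give low counts and falsely negative cells. Bleaching finished slides risks destroying the dyes. After AMP3, the assembled amplification trees withstand the treatment well enough to yield countable dots, and there is no HRP reagent or dye to harm.

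Verification: This order rests on limited, qualitative experience with kidney tumor and is not known to be lossless, so check it in liver. Stain adjacent sections for PPIB or POLR2A and for dapB, each with and without bleaching, and image at identical settings. Background should drop, positive dots per cell should hold, and dapB should remain essentially blank. If counts drop, reduce the time on the lightbox and leave the break after AMP3. Blocks that already give clear dots need no bleach.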